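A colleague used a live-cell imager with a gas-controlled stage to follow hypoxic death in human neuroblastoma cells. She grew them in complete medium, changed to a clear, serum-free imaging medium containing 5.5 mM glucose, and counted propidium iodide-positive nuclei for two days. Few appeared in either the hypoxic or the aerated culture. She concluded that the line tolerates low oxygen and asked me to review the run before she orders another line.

Nuclei take up this dye when membranes fail, which happens in hypoxia after cells spend ATP faster than glycolysis replaces it. Serum stimulates protein synthesis, one of their largest expenses. Her medium change probably let the cells rest, and that can prevent most of the injury, whichever instrument records it.

Before replacing the line, she should add 10% fetal calf serum and the usual supplements to the imaging medium, equilibrate it under 95% N₂/5% CO₂ for about 15 hours, and apply it to unstarved, dividing cells just before exposure. She should image cultures with and without serum, under both gases, at 24, 48 and 72 hours. Because growth will differ, she needs to divide stained nuclei by total nuclei in each condition. Extra wells with serum and 5 µg/mL cycloheximide should be protected if translation is draining ATP.

That comparison matters because the effect is known from one line and results elsewhere are mixed. Some non-neuronal tumour lines die more readily in hypoxia when serum is cut. If nothing dies even with serum, she should check the stage for leaks.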